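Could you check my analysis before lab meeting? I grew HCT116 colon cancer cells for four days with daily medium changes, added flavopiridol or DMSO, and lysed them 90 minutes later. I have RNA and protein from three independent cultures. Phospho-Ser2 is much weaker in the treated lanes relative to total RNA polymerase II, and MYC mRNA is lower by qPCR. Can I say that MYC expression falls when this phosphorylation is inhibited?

The usual reading takes the difference between drug and vehicle as the effect of low kinase activity, which can mislead once cells have had time to adapt. Over days, Ser2 phosphorylation can recover despite fresh drug, and within one day a transcript can rebound while phosphorylation stays low.

Your cultures are four days old, but they met the drug only 90 minutes before lysis, and your blot confirms inhibition at that moment. You already have the early sample from which direction should be read, so analyse it as usual.

Choose a long-lived reference RNA and check that its Ct is steady at equal input. Subtract its Ct from the MYC Ct to get ΔCt. For each culture, subtract the DMSO ΔCt from the treated ΔCt to get ΔΔCt. Calculate the mean and confidence interval, then convert to fold change with 2^(−ΔΔCt).

You can report that MYC mRNA falls during acute inhibition of Ser2 phosphorylation. Flavopiridol inhibits several kinases, so attributing this specifically to CDK9 would take genetic support.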